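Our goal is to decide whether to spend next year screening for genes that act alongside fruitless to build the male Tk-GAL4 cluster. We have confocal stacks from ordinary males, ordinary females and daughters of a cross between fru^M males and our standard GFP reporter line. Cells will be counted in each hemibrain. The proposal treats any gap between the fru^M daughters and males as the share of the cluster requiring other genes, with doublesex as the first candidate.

We will add fru^M/fru^4-40 females and base the screening decision on their counts. The existing daughters are fru^M/+, in which this cluster is incompletely specified. The same single fru^M copy gives the male number over the fru^4-40 deficiency, so the proposed gap could launch a screen merely because of the second allele.

Using one reporter throughout and avoiding the hypomorphic fru^FLP, we will compare each female genotype separately with +/+, +/fru^4-40 and fru^M/fru^4-40 males by ANOVA with Tukey's test. Only a deficit remaining over the deficiency will support the screen.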